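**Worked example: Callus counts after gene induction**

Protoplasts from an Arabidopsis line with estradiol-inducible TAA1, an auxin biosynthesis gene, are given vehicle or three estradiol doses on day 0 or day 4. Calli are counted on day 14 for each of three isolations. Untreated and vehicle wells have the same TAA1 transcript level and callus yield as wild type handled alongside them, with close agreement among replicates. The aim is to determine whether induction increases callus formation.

A vehicle well shows what a line does at its uninduced level of expression, which is not always the wild-type level. When a construct leaks enough of a dose-sensitive product to promote callus, that well already includes part of the gene's effect. The main comparison must then be with identically treated wild type at each dose, zero included.

In this example, the uninduced cultures match wild type in both transcript and yield. The baseline conceals no gain, and the ordinary comparison of induced with vehicle wells is appropriate.

Divide calli by protoplasts plated to obtain one efficiency for each well, averaging subsamples first. Fit treatment with isolation as a block, and compare each estradiol dose with the vehicle given on the same day. Correct for the six comparisons, and report the differences with confidence intervals. Keep the two induction days separate, since the response can depend on timing. A reliable increase over vehicle indicates that induction promotes callus at that dose and time.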